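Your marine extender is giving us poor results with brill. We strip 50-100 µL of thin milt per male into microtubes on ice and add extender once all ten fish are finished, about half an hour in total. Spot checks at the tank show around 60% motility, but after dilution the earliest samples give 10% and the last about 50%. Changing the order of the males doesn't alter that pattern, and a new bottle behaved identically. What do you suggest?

I would draw the milt straight into a syringe that already holds extender. The loss follows waiting time regardless of male or bottle, so the milt is most likely deteriorating before the extender reaches it. There are three causes worth considering.

1. Urine is the likeliest, given the thin milt. It is hard to avoid in flatfish, and even a little is a large share of 50 to 100 µL. It seems to activate sperm early by changing osmolality and pH, so even a few minutes undiluted can cost motility. Empty the bladder with gentle pressure first and blot the pore, but keep milt that contains urine, as it is often usable if diluted at once.

2. Seawater or mucus may be getting in. Seawater activates the sperm, which then run down in the tube. Dry the fish and your gloves, and check a little milt without activator, as it should be still.

3. Such tiny samples can also dry out or become too cold. Cap them immediately and stand them in a rack above the ice, particularly if it came straight from a freezer.

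For the next session, preload 1 mL syringes with 200 µL of chilled extender, right to the tip. Draw in each drop as it appears and mix gently. Subtract the preload from the final volume, or weigh before and after, to get the milt volume, then top up in a microtube to four volumes of extender. Keep males separate until you have checked them, judge by motility rather than appearance, and use the sperm within a few hours.

This approach suits Senegalese sole, but the gain in brill is less certain. To test it, collect from three males both into extender and dry, alternating which comes first, and dilute the dry halves after 30 minutes. Score both at the tank straight after dilution where possible, then together at 40 minutes, using the same activation method. If the immediate halves stay near 60% and the delayed ones collapse, you have your answer.

If both decline, the extender may not suit brill for holding. Check its pH and osmolality against clean seminal plasma, make sure it isn't itself activating the sperm, and compare a higher dilution, around 1:9. Meanwhile, work with two or three males at a time and use their milt straight away.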